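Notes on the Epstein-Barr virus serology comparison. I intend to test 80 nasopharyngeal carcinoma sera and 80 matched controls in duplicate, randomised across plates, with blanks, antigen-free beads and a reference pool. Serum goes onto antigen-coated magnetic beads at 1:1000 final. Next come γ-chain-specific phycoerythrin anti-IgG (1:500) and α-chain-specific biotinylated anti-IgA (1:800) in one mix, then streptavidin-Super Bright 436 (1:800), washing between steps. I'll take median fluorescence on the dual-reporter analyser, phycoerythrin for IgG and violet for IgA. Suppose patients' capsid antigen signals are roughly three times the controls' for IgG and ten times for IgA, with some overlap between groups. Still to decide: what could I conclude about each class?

Both classes are detected on the same bead, so I should consider whether the anti-IgA and its streptavidin conjugate could distort the IgG reading, particularly in patients, whose beads will carry more IgA. That would require competition for binding sites, severe crowding or optical crosstalk.

The secondaries recognise different heavy chains on different molecules, so they do not compete for an epitope. With serum at 1:1000, crowding should be modest, and the streptavidin conjugate arrives only after the anti-IgG has bound. Super Bright 436 is excited in the violet and emits in the blue, whereas phycoerythrin is read in the yellow-orange under green excitation, which the violet dye barely absorbs. Any slight obstruction would lower the patients' IgG signal and so could not produce a threefold increase. I can read the channels as separate measurements.

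For IgG, I could conclude that patients have higher capsid antibody levels than matched controls. Most adults carry the virus, so I expect most controls to be positive too, and the difference is one of degree.

For IgA, I could conclude that capsid antibody is also raised, with a larger relative increase. This fits a tumour arising at a mucosal site and the low capsid IgA of most healthy carriers. Randomised plates, antigen-free beads and the reference pool make batch effects or nonspecific binding unlikely explanations for either result.

I will report the threefold and tenfold differences as signal ratios with confidence intervals, since fluorescence need not be proportional to concentration and the two channels have different scales. IgA is likely to be the better discriminator, which I will quantify by comparing ROC curves, as separation also depends on the spread within each group. Both classes are associated with nasopharyngeal carcinoma, and the overlap means that neither will classify every individual correctly.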